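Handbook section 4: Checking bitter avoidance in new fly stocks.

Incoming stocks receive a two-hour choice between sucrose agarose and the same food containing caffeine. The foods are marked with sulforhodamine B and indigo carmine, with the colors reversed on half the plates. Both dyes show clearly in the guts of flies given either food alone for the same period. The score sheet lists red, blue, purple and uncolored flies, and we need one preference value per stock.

Reversing colors misleads when a food hides one dye, as papaverine can with indigo carmine. These plates contain caffeine and both dyes remain visible, so use both orientations.

1. Calculate (caffeine only − plain only)/all colored flies for each plate, so that negative values always mean avoidance.
2. Report the colored fraction and require at least 50%, so that a few feeders cannot decide the result.
3. Average the two orientations equally, because this cancels dye preference.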